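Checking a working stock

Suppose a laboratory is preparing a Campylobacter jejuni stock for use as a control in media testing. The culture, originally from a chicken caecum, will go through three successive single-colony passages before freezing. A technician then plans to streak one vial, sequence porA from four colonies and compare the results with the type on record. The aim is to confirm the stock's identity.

Matching colonies can mislead when the material plated could hold several types. With chicken caecal contents, even dozens of identical picks can conceal other abundant types, and composition calls for deep sequencing of the sample itself.

This stock, however, descends from one clone through repeated single-colony passages. Whatever the original caecum held, no mixture remains for the picks to misrepresent, and a few colonies are sufficient. The technician should type the four colonies as planned and, if they match the record, release the stock for use.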